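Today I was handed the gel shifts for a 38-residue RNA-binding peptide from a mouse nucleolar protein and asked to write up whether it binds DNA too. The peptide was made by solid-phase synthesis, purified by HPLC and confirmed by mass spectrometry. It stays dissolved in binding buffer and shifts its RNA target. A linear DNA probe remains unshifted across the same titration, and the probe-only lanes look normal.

Solid-phase synthesis means that this peptide has never been inside a cell. I would distrust a blank DNA shift with material expressed in bacteria, whose RNA can cling on even through SDS gel purification and block binding. That would call for comparing RNase-treated and untreated portions. Here there was no host to supply RNA, so digestion has nothing to remove.

I'll read the gels as they stand. The peptide is soluble, and its RNA shift shows that it is active. I'll report no detectable binding to this DNA, stating the buffer and the highest concentration tested.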